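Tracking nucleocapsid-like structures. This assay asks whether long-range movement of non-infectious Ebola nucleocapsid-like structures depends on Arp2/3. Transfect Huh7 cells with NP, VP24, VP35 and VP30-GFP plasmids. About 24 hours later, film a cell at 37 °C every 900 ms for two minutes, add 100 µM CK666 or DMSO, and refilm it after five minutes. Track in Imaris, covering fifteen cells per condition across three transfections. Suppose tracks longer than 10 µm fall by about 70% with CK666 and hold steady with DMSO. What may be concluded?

CK666 holds the Arp2/3 complex in its inactive state and prevents it from nucleating new actin branches. It enters cells quickly, and branched actin networks turn over in seconds to a minute or so, so five minutes is enough for Arp2/3-driven movement to slow. That interval is also too short for appreciable changes in the expression of the transfected proteins, and 100 µM is a usual working concentration in cells.

Long tracks could also disappear for an optical reason. The second film is taken after the cell has already been illuminated, and bleached particles are more easily lost by the software, which breaks long tracks into short ones. Light damage or focus drift on adding liquid could have a similar effect. For any of these to explain the result, however, it would have to act selectively on the CK666 cells. The DMSO cells undergo the same two films, addition and wait, and their long tracks hold steady. Repeated imaging, handling and solvent therefore do not account for the fall.

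Filming each cell before and after treatment also allows for differences in cell size, expression level and particle number. With the same tracking settings throughout, calculate the change for each cell and summarise it for each of the three transfections. A fall of about 70% against a stable control is a large effect. The remaining long tracks could reflect incomplete inhibition or another means of transport, so the percentage is not an exact measure of the share that Arp2/3 contributes.

The result supports the conclusion that efficient long-range movement of Ebola nucleocapsid-like structures in Huh7 cells depends on Arp2/3 activity, consistent with transport driven by branched actin polymerisation.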